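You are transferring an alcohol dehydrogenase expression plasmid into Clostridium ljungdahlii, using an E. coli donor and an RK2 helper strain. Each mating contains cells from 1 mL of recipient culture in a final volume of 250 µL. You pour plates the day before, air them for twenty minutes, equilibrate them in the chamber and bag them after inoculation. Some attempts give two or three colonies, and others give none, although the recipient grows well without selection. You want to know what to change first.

Colony counts from these matings depend strongly on water: the wetter the mating, the fewer the transconjugants.

**1. Which parts of this procedure most likely limit the yield?**

The plates stay moist. Agar dried for days probably absorbs the suspension and holds the cells together, whereas twenty minutes dries only the surface and bagging retains the remaining water. The mating is also about forty times too small. With only a couple of transconjugants expected per million recipients, small matings can give none by chance.

**2. How should you run the next mating?**

Age rich, antibiotic-free 1.5% agar plates for two weeks, or keep them inverted and unsealed at 37 °C for one to two days. Make them anaerobic.

Harvest about 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. Aim for 4.5–12, 2–20 and 5 OD units (OD600 × mL), respectively. Wash the E. coli in anaerobic medium and resuspend them in about 100 µL. Add the recipient, resuspended in its residual liquid, keeping the total near 100 µL.

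Spread the cells and incubate them anaerobically, unbagged, at 37 °C for 12–20 hours, letting them dry completely. Scrape them into 2–3 mL of medium. Because new transconjugants can struggle on surfaces, embed them in selective medium with 1.5% low-melting agarose at about 37 °C. Allow three to seven days, then verify the plasmid by recovering it into E. coli and digesting it.

**3. What should you check for yourself?**

The drying evidence covers one strain in one laboratory, and the cell amounts are only working values. Divide one mixture equally among fresh and dried plates at two volumes, in triplicate, and adopt the treatment giving most transconjugants per recipient. If yields remain poor, examine the replicon, since pCB102 can outperform pIM13 roughly a hundredfold. Donor Dam and Dcm methylation matters little here.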